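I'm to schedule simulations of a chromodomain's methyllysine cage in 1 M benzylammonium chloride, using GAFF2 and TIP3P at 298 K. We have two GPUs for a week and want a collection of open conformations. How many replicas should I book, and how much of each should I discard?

Any schedule assumes that this crowd of flat, oily rings is free to work. Self-associating substances can withdraw into clumps at high loading. A gel film can even release less drug when loaded with more, probably because the drug precipitates inside. If my probes clump, every replica could undersample opening, and their agreement would falsely reassure me.

I can't count on the charge, since protonated isoindoline π-stacks at 1 M in this force field. For benzylammonium that's only a suspicion, so a pilot gets the first slot. If it shows lasting stacks and a strong ring-centre peak at 3.5–6 Å, I'll add uncharged ring-centre dummies that repel only each other, starting from Rmin = 12 Å and ε = 0.0001 kcal/mol. Once the peak is gone, I'll provisionally book ten 20 ns replicas and drop the first half of each.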